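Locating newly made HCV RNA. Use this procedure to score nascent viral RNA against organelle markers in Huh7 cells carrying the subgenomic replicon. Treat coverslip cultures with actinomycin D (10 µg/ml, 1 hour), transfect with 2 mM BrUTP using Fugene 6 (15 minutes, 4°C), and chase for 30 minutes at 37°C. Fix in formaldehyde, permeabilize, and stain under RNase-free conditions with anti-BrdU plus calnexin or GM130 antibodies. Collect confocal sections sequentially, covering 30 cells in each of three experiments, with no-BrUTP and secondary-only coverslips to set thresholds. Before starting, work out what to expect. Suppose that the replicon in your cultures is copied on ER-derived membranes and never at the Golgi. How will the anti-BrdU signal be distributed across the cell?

If this experiment gave a wrong map despite clean controls, the likeliest explanation would be that the labelled RNA was cellular. No-BrUTP and secondary-only coverslips reveal staining background, but neither shows which polymerase incorporated the label. To mislead, host transcription would have to survive well enough to rival the replicon signal in the cytoplasm. Actinomycin D at 10 µg/ml for an hour is far above the dose that stops nucleolar transcription and also strongly suppresses polymerases II and III, while sparing the RNA-templated NS5B. It leaves DNA slowly, so little recovery is expected during labelling. Residual host RNA would also be mostly nuclear after 30 minutes and easy to recognise. Mitochondrial transcription could add cytoplasmic spots, but it too is DNA-templated and should be reduced at this dose.

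A second possibility is that viral RNA leaves its site of synthesis before fixation. However, at roughly a few hundred nucleotides per minute, copying a replicon takes much of the chase. Most label should therefore remain in or beside the replication complexes, and a subgenomic replicon makes no virions to carry it through the Golgi.

Finally, ER and Golgi are crowded together near the nucleus, so limited optical resolution will produce some apparent GM130 overlap. This should affect a minority of foci and would not reproduce the shape of the Golgi ribbon.

The anti-BrdU signal should therefore appear as discrete cytoplasmic puncta, often densest around the nucleus, with nuclei and nucleoli largely dark. The puncta should lie on or immediately beside the calnexin network, occupying only a small part of it, and show only incidental overlap with GM130. Brightness will vary between cells with BrUTP delivery and replicon load. Keeping actinomycin D in the chase and including identically treated replicon-free Huh7 cells would confirm the viral origin of the signal.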